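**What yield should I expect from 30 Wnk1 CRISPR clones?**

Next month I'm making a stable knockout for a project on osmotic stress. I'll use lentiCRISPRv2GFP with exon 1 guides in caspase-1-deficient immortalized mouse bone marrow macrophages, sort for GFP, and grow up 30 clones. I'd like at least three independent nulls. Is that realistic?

Yes, you can expect about six, with some variation by chance. The case to worry about is a parent with a working NLRP3 inflammasome, because editing and cloning those macrophages fails to yield Wnk1 nulls. That failure requires caspase-1, which your line already lacks. In your background the standard procedure works, and about one clone in five is null.

Go ahead with your 30 clones, confirm the candidates by both sequencing and a WNK1 immunoblot, and compare them with their own parent in the stress assays.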